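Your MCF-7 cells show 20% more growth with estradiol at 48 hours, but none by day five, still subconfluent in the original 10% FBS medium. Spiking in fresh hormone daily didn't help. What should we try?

Try seeding sparsely and replacing all the medium daily. MCF-7 cells appear to secrete factors that drive growth and blunt the estradiol response as they accumulate, which would explain an early lead fading below confluence. Spiking in hormone leaves them in place. Seed about 1,000 per well in 100 µL for a 96-well plate. From the next morning, gently replace it every 24 hours with warm medium containing 1 nM estradiol or matched vehicle, keeping ethanol at or below 0.1%. Count on days two, four and six.

Background estrogen is the second suspect, though 10% FBS doesn't necessarily saturate the receptor. To lower it, deprive the cells for three days in phenol red-free medium with 5% charcoal-stripped FBS, with daily changes, then assay in that medium.

The gain from replacement varies between stocks, so run regular and stripped serum side by side, each with and without daily changes and with its own vehicle. If replacement alone preserves the lead, the old medium was the problem. A response only in stripped serum points to background estrogen. Include 100 nM fulvestrant, which shows whether control growth depends on the receptor but cannot prove saturation.

Should the response stay flat in stripped serum, check GREB1 or TFF1 by qPCR after 24 hours of estradiol. High baseline expression that falls with fulvestrant calls for longer deprivation or another serum lot. If neither treatment moves it, thaw an early, authenticated, mycoplasma-free vial, since MCF-7 stocks differ considerably in responsiveness.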